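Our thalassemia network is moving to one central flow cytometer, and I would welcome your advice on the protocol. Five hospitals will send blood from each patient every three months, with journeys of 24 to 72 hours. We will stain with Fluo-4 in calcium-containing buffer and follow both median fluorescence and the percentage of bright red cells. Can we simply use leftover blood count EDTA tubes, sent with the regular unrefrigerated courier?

Those leftovers could give you bright cells created on the road. EDTA removes external calcium, but warm cells still starve and become leaky, then take up calcium in your staining buffer.

Your priority is a dedicated, correctly filled citrate-phosphate-dextrose-adenine (CPDA) tube, held near 4°C from collection onward and protected from freezing. Either cooling or CPDA can maintain healthy cells' resting signal for roughly 72 hours, so together they give you a margin. Have a healthy control travel with every batch.

Validate this before enrollment. The modest evidence comes from microscopy, results differ among labs, and transfer to cytometry is plausible but untested. Thalassemic cells may also decline faster. Run patients and controls at 0, 24, 48 and 72 hours, agitating the chilled tubes now and then. Calculate each donor's stored-to-fresh ratio, and set a transit limit at which drift remains small relative to the changes you are following.

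Prepare cells in glucose- and calcium-containing buffer, and acquire at a constant time after fluorescence stabilizes. Because lysis can erase your bright population, also report percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.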